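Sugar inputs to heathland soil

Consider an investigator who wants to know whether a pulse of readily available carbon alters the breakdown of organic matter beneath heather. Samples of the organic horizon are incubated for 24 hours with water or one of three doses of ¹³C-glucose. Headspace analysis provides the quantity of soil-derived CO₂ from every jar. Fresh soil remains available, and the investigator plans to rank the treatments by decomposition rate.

Soil-derived CO₂ records only what microbes respire. Given sugar, they may respire less native carbon while mineralising several times more nitrogen, so the ranking could be reversed.

Repeat with parallel jars containing ¹⁵NH₄Cl (3 mg N per kg, 99 atom%). Extract with KCl at 0, 4 and 24 hours, measuring ammonium-N (M) and ¹⁵N atom% excess (E):

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare both fluxes with controls. Agreement strengthens the conclusion. Falling respiration with rising mineralisation indicates decoupling, which suggests faster breakdown without proving it.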